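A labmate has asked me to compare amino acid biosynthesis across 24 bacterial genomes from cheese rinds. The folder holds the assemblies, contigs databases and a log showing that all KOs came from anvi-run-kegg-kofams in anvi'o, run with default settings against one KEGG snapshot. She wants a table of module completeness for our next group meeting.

Completeness gets inflated when an annotator accepts every hit to KOfam profiles lacking bit score thresholds, as MicrobeAnnotator v2.05 does. Those KOs then need removing or rescoring. Our log shows anvi'o with default settings, which skips such profiles, so I have nothing to remove. It also already recovers hits below a threshold when a protein's qualifying matches agree on one KO. I will run anvi-estimate-metabolism on the existing calls, pull out the amino acid modules, and send her the table.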